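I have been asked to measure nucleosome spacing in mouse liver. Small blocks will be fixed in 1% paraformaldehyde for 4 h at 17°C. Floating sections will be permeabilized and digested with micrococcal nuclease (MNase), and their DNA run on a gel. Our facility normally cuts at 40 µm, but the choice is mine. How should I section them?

Overfixation is the obvious concern, but this mild schedule is far from the days in 4% that block MNase.

I do have an enzyme working inward through solid material, where an unreached interior can pass for a resistant one. A membrane-borne inhibitor can likewise look weak in certain lipids, possibly because it barely enters them. In liver Hi-C, MboI needs sections of about 10 µm, perhaps for a similar reason.

But the tissue would have to obstruct my particular enzyme, and MNase digests liver fixed this way well at up to 50 µm. Nor am I using it to vouch for MboI, since the ladder is itself my measurement. I will cut at the usual 40 µm and digest normally.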